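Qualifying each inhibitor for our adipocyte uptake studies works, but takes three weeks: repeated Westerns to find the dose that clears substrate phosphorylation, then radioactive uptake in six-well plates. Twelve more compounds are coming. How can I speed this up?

Run both assays in parallel as 96-well dose responses, and stop requiring a blank band. Once this is set up, all twelve compounds should take about three to four weeks.

The Akt inhibitor MK-2206 can abolish insulin-stimulated Glut4 translocation while substantial AS160 Thr642 phosphorylation remains, so clearing the band can mean overdosing. This may not hold for your cells or compounds, so check by overlaying the curves. Take the lowest dose that fully blocks insulin's effect on uptake, using phosphorylation to confirm target engagement.

For phosphorylation, I'd use an in-cell Western, provided your antibody gives one clean band. HTRF or AlphaLISA costs more but is better if the antibody is dirty or cells wash off. Run eight threefold dilutions in duplicate, centered on the published cellular IC50, with basal, insulin and reference inhibitor controls and constant DMSO. Four compounds fit per plate.

Dose sister plates from the same dilutions for uptake, with and without insulin. Keep the tritiated assay if you have a microplate counter, or use the luminescent Glucose Uptake-Glo assay. On a tight budget, use 24-well radioactive uptake at three doses. Include cytochalasin B for background and check viability. Uptake includes Glut1, so titrate on translocation if your question is specifically Glut4.

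Spend the first week validating with an inhibitor you've already qualified, looking for similar potency and at least threefold insulin stimulation. Start differentiating cells weekly in collagen-coated plates now, since supply will become the bottleneck.

Repeat on a second batch, then confirm engagement at each chosen dose on one Western. For MK-2206, check specificity by rescue with resistant Akt2-W80A at that dose. If uptake falls at doses that spare phosphorylation, the block may still be on target, but test the compound during the tracer step alone, since some kinase inhibitors block glucose transporters directly.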